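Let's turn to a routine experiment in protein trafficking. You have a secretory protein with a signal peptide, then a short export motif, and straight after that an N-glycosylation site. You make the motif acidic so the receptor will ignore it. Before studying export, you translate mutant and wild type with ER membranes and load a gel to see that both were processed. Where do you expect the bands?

Most people say level, or that freeing the site adds sugar. Yet wild type can be glycosylated despite co-translational receptor binding right there, while those acidic residues can prevent glycosylation with sequon and cleavage intact. Your mutant would then run one glycan lower, about 2–3 kDa. Only some acidic mutants do this, and labs disagree, so check. Run asparagine-to-glutamine versions of both proteins alongside, reading protease-protected bands. If your mutant matches both, below wild type, it is cleaved but unglycosylated. Confirm with Endo H, which should then move only wild type.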